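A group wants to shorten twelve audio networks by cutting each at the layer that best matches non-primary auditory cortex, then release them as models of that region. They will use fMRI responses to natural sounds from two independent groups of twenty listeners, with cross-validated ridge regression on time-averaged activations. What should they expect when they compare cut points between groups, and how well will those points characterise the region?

Model answer. The obvious fear is that the cut points will reflect a few idiosyncratic listeners, but the independent second group would reveal that.

Both groups, however, pass through the same analysis. Whenever a method contributes much of the uncertainty, checks made within it give too favourable a picture. In computational chemistry, a ring in an excited molecule can be classed as antiaromatic by a calculation with good diagnostics, and as nonaromatic by another method.

The shared method here is regression, which can give zero weight to features that cortex lacks. Representational similarity analysis (RSA) includes every unit without reweighting, so those features lower a layer's score. Expect close agreement between groups and much poorer agreement with RSA, though the direction of any one shift cannot be foreseen. The released models would present a regression-specific depth as a fact about cortex.

Near-perfect replication across listeners does not make a best layer independent of the metric. Before cutting, they should run both metrics and express the winners as relative depths. They should then correlate depths between groups for each metric, and between metrics. If the last correlation is much lower, more scanning is unlikely to help. They should call a cut point the region's match only where both metrics agree, and otherwise release both versions, each labelled with its metric.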